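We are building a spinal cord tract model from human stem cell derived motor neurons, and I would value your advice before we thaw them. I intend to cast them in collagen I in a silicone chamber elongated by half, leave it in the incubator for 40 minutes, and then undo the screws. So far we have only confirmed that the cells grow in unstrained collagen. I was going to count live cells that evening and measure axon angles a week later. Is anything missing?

The main change is to undo the screws much sooner, while the collagen is only beginning to form fibrils. Once it has set, recoil buckles the network and probably loads the cells within it. At your strain, this can kill most embryonic hippocampal neurons over three days, even freshly dissociated ones that appear viable on the day. Your evening count would miss such a loss. Early release of the same strain lets those neurons survive and extend aligned neurites.

The evidence for this death is qualitative and limited to that cell type and strain, so verify survival in your motor neurons as part of the following plan.

1. Prepare 1 mm PDMS with a recess roughly 0.35 mm deep. Treat it with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for two hours so the gel grips, then rinse and dry.
2. Elongate the chamber by 30–40%, as more adds little alignment. Fibrils will run across the direction of pull.
3. Before thawing cells, establish your timing with labelled collagen, keeping the lot, pH, concentration and temperature you will use later. Take the first release time that gives good alignment. Disordered fibrils suggest too short a wait, and a wrinkled surface suggests too long a wait.
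4. Suspend 2–4 million cells/ml in neutralized, ice-cold collagen at 2.5 mg/ml. Load the chamber and an unstrained control.
5. Undo the screws at your calibrated time, usually around five minutes at room temperature. Avoid drifting later, because the safe upper limit has not been established.
6. Complete gelation at 37 °C for 30 minutes, then add medium.
7. No sooner than day 3, compare both conditions by live/dead staining and a metabolic assay.
8. At one week, image fibrils and axons in several planes. Calculate the mean of cos(2θ), with θ measured from the intended tract axis. Values near one show strong alignment, and values near zero show no net alignment.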